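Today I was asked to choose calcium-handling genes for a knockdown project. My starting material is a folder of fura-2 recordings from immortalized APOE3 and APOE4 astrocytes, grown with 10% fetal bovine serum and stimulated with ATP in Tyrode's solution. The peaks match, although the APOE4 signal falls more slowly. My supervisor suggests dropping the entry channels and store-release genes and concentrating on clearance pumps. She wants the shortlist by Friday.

ATP peaks in these cells depend on the bath: within 2-5 minutes without serum, APOE3 cells boost calcium entry and store release until they match APOE4. Tyrode's could therefore have hidden a gap of more than twofold, so I cannot discard those genes yet.

I will record again with 10% serum in the washes, perfusate and ATP, and build the shortlist from those traces. Evidence beyond one pair of lines is lacking, so separate coverslips will get five minutes of withdrawal, with or without five minutes back in serum, to check for a reversible APOE3 rise.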